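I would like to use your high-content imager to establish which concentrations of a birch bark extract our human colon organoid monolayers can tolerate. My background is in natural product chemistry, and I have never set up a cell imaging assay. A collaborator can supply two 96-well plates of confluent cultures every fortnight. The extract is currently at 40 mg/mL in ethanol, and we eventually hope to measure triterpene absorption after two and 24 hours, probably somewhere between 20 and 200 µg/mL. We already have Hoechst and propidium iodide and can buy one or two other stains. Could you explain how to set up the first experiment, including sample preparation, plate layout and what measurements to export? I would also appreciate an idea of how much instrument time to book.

Start with a Hoechst and propidium iodide (PI) dose response, using one plate for two hours and one for 24. You needn't buy more stains yet.

1. Request black, clear-bottom imaging plates, with the outer wells holding only buffer.
2. Prepare 200-fold stocks in ethanol, then dilute into warm medium to give eight twofold steps from 200 to about 1.6 µg/mL, all at 0.5% ethanol. Check for crystals, because birch triterpenes dissolve poorly. Read cell-free dilutions' absorbance before and after a brief, slow spin: a percentage loss rising with dose indicates precipitation.
3. Allocate five scattered wells each to the eight doses, medium, vehicle, a dead control (0.1% Triton X-100 for the last ten minutes) and unstained top dose to reveal autofluorescence.
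4. Add Hoechst at 2 µg/mL and PI at 1 µg/mL for the final 30 minutes. Image live without washing, which removes dead cells.
5. Capture four to nine fields per well at 10x in both channels and brightfield, with exposures fixed using the controls.
6. Export total nuclei, percentage PI-positive, nuclear area and intensity, and monolayer coverage. Counts matter because detached cells escape PI scoring.

Book three hours for the first session and 60 to 90 minutes per plate thereafter.

For each exposure time, read upward from the lowest dose and provisionally accept those retaining 90% of vehicle live-cell counts across three deliveries, stopping at the first failure. Distrust recovery at higher doses, where damaging constituents may precipitate and make the extract look harmless. Before measuring absorption, confirm your working doses on inserts by electrical resistance, since barriers can leak without cells dying.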